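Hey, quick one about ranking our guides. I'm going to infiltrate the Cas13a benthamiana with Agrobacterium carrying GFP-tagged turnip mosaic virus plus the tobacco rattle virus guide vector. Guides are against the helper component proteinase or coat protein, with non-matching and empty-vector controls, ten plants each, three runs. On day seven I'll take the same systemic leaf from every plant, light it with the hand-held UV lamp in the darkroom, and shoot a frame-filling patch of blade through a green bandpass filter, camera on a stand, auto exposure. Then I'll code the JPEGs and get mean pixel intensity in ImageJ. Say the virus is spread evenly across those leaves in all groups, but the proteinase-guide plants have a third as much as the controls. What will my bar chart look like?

Let's follow the signal from the virus to your bars. GFP is made as part of the viral polyprotein, so a third as much virus should give roughly a third as much GFP. The virus could lose the insert, and GFP can outlast viral RNA, but after only seven days, with guides aimed outside GFP, neither is likely to hide a threefold difference. The filter then removes most of the red chlorophyll fluorescence, leaving GFP and some green background. Variation in the hand-held lamp's position adds scatter, but shouldn't favour a group. So the light reaching the lens really is dimmer for your proteinase-guide plants.

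Next, the camera meters that light and adjusts shutter speed, aperture or ISO to bring the frame to a standard brightness. Your frame contains only evenly glowing blade, with no dark surround or fixed reference to anchor it. A leaf a third as bright therefore gets about three times the exposure, or 1.6 stops, which is well within an ordinary camera's range unless it is already at its limit. The difference ends up in the exposure settings, and ImageJ measures pixels from which it has been removed.

Your bars will therefore be about the same height, with the proteinase guide looking no better than the non-matching and empty-vector controls. Any small differences won't give you a usable ranking. Switch to manual exposure, set it so that the brightest control doesn't saturate, and fix ISO, aperture, white balance and lamp position. Shoot RAW, since JPEG values aren't linear in light, and subtract the signal from leaves without GFP virus. The proteinase bar should then be roughly a third of the controls, which you can confirm by RT-qPCR on a subset. If you already have JPEGs, their EXIF exposure settings may allow an approximate rescue.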